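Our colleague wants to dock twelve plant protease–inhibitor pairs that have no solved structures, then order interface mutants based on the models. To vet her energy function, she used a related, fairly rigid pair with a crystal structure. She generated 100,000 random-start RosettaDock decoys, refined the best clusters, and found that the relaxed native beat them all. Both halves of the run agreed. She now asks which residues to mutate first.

The mutants should wait, because the energy function behind them may be faulty. Short random-start searches stay near their starting placements and can miss funnels deeper than the native one. Polishing clusters cannot recover those funnels, and both halves can miss them alike. She should generate competitors by low-resolution, rigid-body replica exchange in four independent runs. After dropping the hottest level and interchain scores above +10, she should refine everything else exactly as she refines the native. Proceed provisionally only if the runs converge and the native basin stays clearly lowest.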